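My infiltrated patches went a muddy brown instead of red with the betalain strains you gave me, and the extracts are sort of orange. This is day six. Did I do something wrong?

Not necessarily. Brown patches with orange extracts suggest that the pathway started but isn't reaching stable red betanin. These are the likeliest causes, in order:

1. One strain was missing or grew poorly. Without the glucosyltransferase, unstable intermediates oxidise to brown products while yellow betaxanthins remain. Weak DODA expression can also cause browning. Restreak each strain on selection, confirm by colony PCR, and mix CYP76AD1, DODA and the glucosyltransferase equally.
2. The tissue is dying. Suspect this if the patches are limp or papery. Keep the total OD600 around 0.5 to 0.8 and harvest on day three or four.
3. The pigment degraded further during extraction. Grind frozen tissue into cold water with 10 mM sodium ascorbate, and keep it dark.

Scan your extract from 400 to 600 nm beside some diluted beet juice. Betanin peaks near 535 nm and betaxanthins near 475 nm, while oxidised material gives a featureless slope. A yellow pigment peak from firm tissue points to the glucosyltransferase. A small peak near 535 nm doesn't prove that strain worked, because without it benthamiana can make a little gomphrenin I, an isomer of betanin with almost the same spectrum.

Next time, put the full mix, a mix without the glucosyltransferase, and an empty-vector control on the same leaf. You should see red by about day three. If the control browns too, lower the OD and use healthier plants. If only the two pigment mixes brown, send me a photo and the tube labels, because the stocks I gave you may need replacing.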